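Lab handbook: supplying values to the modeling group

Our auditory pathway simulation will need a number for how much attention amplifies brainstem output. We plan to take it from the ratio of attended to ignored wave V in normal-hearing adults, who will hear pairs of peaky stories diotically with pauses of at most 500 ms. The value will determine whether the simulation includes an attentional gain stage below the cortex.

1. Schedule each passage in both roles, counterbalancing order, because even one narrator's stories can evoke unequal responses that would distort the ratio.
2. Zero the EEG throughout either speaker's silences beyond 490 ms, preserving timing. These gaps elicit attention-sensitive cortical potentials, which deconvolution turns into a slow drift through zero lag that resembles brainstem gain.
3. Derive both responses from this single masked record, so that they are treated alike.
4. Verify that the negative-lag baselines match, since an offset biases the peaks. Release the ratio to the modelers only then.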